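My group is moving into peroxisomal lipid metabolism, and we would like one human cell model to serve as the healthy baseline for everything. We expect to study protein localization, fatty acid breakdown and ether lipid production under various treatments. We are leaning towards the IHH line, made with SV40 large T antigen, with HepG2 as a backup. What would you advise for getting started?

Choose cells by assay, and if you can maintain only one type, take control skin fibroblasts. IHH cannot be your healthy baseline because it is missing PEX7. Proteins with a PTS2 signal remain outside its peroxisomes, which severely reduces phytanic acid α-oxidation and plasmalogens. It nevertheless passes the customary catalase and β-oxidation tests.

For PTS2 localization and α-oxidation in a liver background, use HepG2.

For ether lipids, use the fibroblasts. HepG2 plasmalogens differ from lab to lab and are sometimes very scarce. Before relying on your stock, run it with fibroblasts and compare their ratios of C16:0 dimethylacetal to C16:0 methyl ester.

When the cells arrive, examine the two import routes individually, with catalase for PTS1 and thiolase for PTS2. Both should be punctate. Diffuse thiolase alone signals a PTS2 block, which you can confirm by finding only its uncleaved precursor on a blot.

The IHH finding traces to a single stock, but assume yours shares it unless these tests show otherwise. It could still be a useful model of plasmalogen deficiency.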